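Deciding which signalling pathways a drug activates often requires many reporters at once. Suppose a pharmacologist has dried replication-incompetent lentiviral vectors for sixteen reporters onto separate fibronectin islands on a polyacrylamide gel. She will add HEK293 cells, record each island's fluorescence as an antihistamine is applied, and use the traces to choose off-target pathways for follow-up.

Most people would begin by washing the array, then wash away unattached cells. Both steps can mix reporters between islands, so one pathway's response may be credited to another. Undisturbed vector stays largely in place. She should therefore seed the unrinsed gel, leave it still for 30 minutes at room temperature, and incubate it in the same medium. Support for this is qualitative and from a single laboratory, so before choosing pathways she should confirm that few cells fluoresce on islands left without vector.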